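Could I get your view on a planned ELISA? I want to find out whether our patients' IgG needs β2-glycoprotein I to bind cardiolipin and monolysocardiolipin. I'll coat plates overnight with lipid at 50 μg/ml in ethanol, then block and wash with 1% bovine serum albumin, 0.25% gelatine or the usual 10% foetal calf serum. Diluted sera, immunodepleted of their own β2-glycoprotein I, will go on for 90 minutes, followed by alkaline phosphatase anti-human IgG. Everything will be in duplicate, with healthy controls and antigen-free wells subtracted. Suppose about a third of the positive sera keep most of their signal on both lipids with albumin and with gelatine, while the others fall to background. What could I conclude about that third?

I first want to know whether any β2-glycoprotein I could still reach the wells that are meant to lack it. Albumin is purified from bovine plasma and can carry some, which could settle on the lipid and make dependent antibodies look independent. To explain this result, though, there would have to be enough to sustain most of the signal seen with 10% calf serum. Gelatine would have to supply a similarly effective amount, although it comes from harshly processed collagen and is a very unlikely source of intact cofactor. Meanwhile, the other two thirds of the sera fall to background in those same reagents, showing that cofactor is functionally scarce. Unusually avid antibodies might detect a trace, but I would then expect a weakened signal that differed between albumin and gelatine.

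Next I wonder about cofactor left in the sera themselves. It would have to survive immunodepletion and dilution at nearly fully effective levels in just that subset. That seems unlikely with a working depletion, and a blot of the depleted sera would readily show it. I am assuming that the sera and conjugate are diluted in the matching blocker, so calf serum never enters the other two conditions.

Could these simply be sticky sera on less thoroughly blocked plastic? The antigen-free wells remove plastic and blocker binding, and the healthy controls show ordinary IgG binding to the lipid. Signal above both, with two unrelated blockers, is hard to explain that way.

I would conclude that this third contains IgG that binds both cardiolipin and monolysocardiolipin without needing β2-glycoprotein I under your assay conditions. Those patients may also have dependent antibodies, which could account for any signal they lose. The remaining sera need something supplied by calf serum, most probably β2-glycoprotein I, and adding back the purified protein would confirm its identity.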